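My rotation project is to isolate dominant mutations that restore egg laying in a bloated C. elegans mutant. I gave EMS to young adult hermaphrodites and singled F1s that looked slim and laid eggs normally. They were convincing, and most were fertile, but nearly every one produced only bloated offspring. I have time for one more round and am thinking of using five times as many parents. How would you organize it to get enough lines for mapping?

Use younger parents before you use more of them. Your slim F1s were probably mosaics. EMS damage delivered to adults can remain unfixed until the embryo has divided, so the egg-laying system may carry a mutation that the germline lacks. Scaling up would mostly multiply those animals.

1. Synchronize by bleaching and hatching overnight in buffer, then feed and mutagenize at L2. That takes roughly 16–24 hours at 20°C if growth is normal. The larvae should be about a third of adult length, with no vulval crescent. Their germlines have many divisions left in which to fix mutations.
2. Split them among many plates and inspect early and late offspring. Keep several candidates from each positive plate, counting them as one isolate. Clusters of mutant siblings tend to be much smaller than the few larval germ cells would suggest.
3. Examine all F2 broods, and calculate transmitting candidates divided by fertile candidates. This checks the mosaic explanation, which is only inferred. The fraction should now approach one. If it stays low, recheck staging and treat earlier.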